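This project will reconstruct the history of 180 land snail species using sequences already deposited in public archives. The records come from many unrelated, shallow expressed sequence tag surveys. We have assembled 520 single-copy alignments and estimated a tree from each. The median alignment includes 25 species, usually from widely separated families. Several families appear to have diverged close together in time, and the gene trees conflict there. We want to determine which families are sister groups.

Our choice of method will follow the amount and distribution of missing species. Hybrid weighted ASTRAL, the natural default, outperforms ASTRAL-III with 20–60% randomly missing, yet can fall behind it at 80%, even with error-prone gene trees. Our median gene lacks 86%.

1. After final filtering, we will calculate 1 − n/180 for each gene with n species, and check whether those species are dispersed or concentrated in clades.

2. For dispersed absences of about 80% or more, as expected, we will run Asteroid, unweighted ASTER and ASTRAL-III, favoring Asteroid as typically the most accurate. Above 90%, ASTRAL-III can deteriorate sharply, so we will add Asteroid's splits to its search.

3. These runs will use the original, uncollapsed trees, because adding supports can impose arbitrary resolutions on identical sequences.

4. If the final dataset differs, we will switch methods. Dispersed absences up to 60% call for hybrid weighted ASTRAL, which we will compare with ASTRAL-III between 60% and 80%. Clade-restricted loci call for support-weighted ASTRID, although its reliability there is unknown beyond about half missing.

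5. Any weighted run will retain weak branches and use aBayes supports, with each value s transformed to (3s − 1)/2.

6. Weighted ASTRID will provide a quick cross-check. It totals supports along the path between two species, scoring terminal branches as one, averages over genes containing both, imputes unobserved pairs, and builds a balanced minimum evolution tree. We will confirm that imputation is enabled and interpret the tree cautiously, since ASTRID is erratic at this sparsity and is not statistically consistent under random deletion.

7. We will flag every clade on which the methods conflict.

8. The thresholds are provisional, and Asteroid and unweighted ASTER are untested against weighted methods. For borderline decisions, we will simulate genes on a plausible snail tree, impose our absences, re-estimate trees and supports from the reduced alignments, and compare Robinson–Foulds errors across paired replicates.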